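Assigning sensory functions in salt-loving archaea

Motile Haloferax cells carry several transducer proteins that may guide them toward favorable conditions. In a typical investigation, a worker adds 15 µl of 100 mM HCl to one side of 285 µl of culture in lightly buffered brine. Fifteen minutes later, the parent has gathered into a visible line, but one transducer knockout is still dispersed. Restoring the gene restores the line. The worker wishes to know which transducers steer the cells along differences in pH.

The missing line cannot settle this. The addition amounts to 5 mM acid across the sample, and titration of fresh and spent brine will show how far that lowers pH. A knockout with intact steering may fail to gather after a long stay in acidified medium, and restoring the gene would correct that defect too.

Steering should be judged from its onset, with the background held constant. Position a microinjection needle delivering 25–100 mM HCl at roughly 0.4 picoliters per minute in 270 µl of culture, without sweeping cells aside. Record from five seconds before insertion, and follow swimmer counts as a percentage of their starting mean in at least three movies per strain. Include a motile, nonchemotactic control. Examine multiple knockouts as well as single ones, because overlapping transducers can conceal each other's loss.

Bacteria can clear in about ten seconds, but slower archaea may need longer, so set the recording window with the parent. Conflict between the two assays is known from one bacterial species, and running both will show whether it extends to this organism.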